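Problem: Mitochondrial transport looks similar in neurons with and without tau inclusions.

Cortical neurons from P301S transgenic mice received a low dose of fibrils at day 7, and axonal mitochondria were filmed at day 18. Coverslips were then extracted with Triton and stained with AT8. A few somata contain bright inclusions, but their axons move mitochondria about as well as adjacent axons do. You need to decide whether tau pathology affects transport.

Possible cause: The adjacent axons may also be affected. Extraction can remove widespread diffuse and punctate AT8 signal induced by seeding. When a fraction f of controls is equally impaired, only (1 − f) of the true difference remains.

First check: Measure transport in unseeded P301S cultures, alongside seeded and unseeded wild-type cultures. Poorer transport in inclusion-negative neighbours than in unseeded P301S neurons could mean hidden pathology or network effects.

Second check: This staining pattern has limited support and reports conflict, so test it locally. Fix seeded and unseeded P301S coverslips in detergent-free 4% paraformaldehyde, permeabilise afterwards, and image AT8 and a neuronal marker with identical, sensitive settings.

If seeding raises AT8: Repeat the recordings and stain this way, extracting only sister coverslips. Start with cutoffs at the unseeded 95th to 99th percentiles, then vary them. Score inclusions, early pathology and apparently unaffected cells blind. The last class requires baseline signal throughout, including the filmed axon.

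If AT8 is high regardless, as viral overexpression can cause: Classify inclusions with MC1, pFTAA or extraction, leaving out early pathology.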